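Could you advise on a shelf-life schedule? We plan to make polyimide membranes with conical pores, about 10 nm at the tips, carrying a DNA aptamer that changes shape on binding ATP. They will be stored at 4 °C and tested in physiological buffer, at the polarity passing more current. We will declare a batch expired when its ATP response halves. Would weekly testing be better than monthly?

Either schedule assumes that your response tracks the amount of working aptamer. That becomes doubtful when a signal is the remainder of two opposing contributions. Such a remainder can be tiny from the outset, and a slight shift in either contribution can halve it.

A change in aptamer layer thickness alters its charge density, and probably also how freely ions cross it. In rectifying pipettes these effects nearly offset each other at the high-current polarity. If your membranes behave similarly, you could be timing the decay of something close to noise and discarding good batches.

Plan to measure on the low-current branch, where the effects combine: an expanding layer raises that current and a contracting one lowers it. Since polyimide differs in surface charge and pore shape, verify this on fresh membranes. Sweep from −0.5 to +0.5 V over an ATP series, alongside a scrambled-sequence membrane, and compare fractional changes on both branches. If the low branch carries the trend, define your starting response there, at a concentration below saturation. Then test weekly for the first month, and move to monthly if that low-branch response is holding.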